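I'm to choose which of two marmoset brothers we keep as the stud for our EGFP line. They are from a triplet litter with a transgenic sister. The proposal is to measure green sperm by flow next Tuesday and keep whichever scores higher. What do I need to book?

The cytometer can't settle this. With that sister, a non-carrier brother could show roughly a third green sperm after careful gating, yet have no detectable transgene in his sperm DNA. Even founders that transmit can score lower. Blood and untreated skin won't help confirm him, since her cells can turn both positive.

I need sperm PCR and incubator space. I'll grow skin fibroblasts from each brother, freeze and thaw them, give them at least 5 more days in culture, and run PCR on those too. We'll keep a brother who passes both tests.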